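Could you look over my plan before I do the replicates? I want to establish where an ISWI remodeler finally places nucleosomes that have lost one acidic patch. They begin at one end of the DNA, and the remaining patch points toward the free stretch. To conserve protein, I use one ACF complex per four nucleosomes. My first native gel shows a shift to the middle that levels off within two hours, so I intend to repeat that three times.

Change the duration first, because three short repeats could all capture the same intermediate. Your octamer should keep traveling toward its good patch, but with so little ACF, leaving the middle may take until tomorrow or several days.

- Start on Monday and withdraw material at 0, 1, 4, 16 and 60 minutes, followed by 4, 17, 48 and 90 hours.
- Spend some protein on a companion reaction containing 100 nM ACF and 40 nM nucleosomes, with extra points at 15 and 30 seconds. A band that goes up and back down previews the destination.
- Keep symmetric wild-type and ATP-free controls going all week.
- Track the lane fractions of central particles, end particles and free DNA.
- Claim a final position only once late points several-fold apart match one another and the companion. If progress halts early, try more ATP and more enzyme separately. If it continues, claim only a direction.
- Use cross-link mapping to establish which end was reached.

The timescale is a rough guide from fly ACF, so let this first run set your replicate schedule.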